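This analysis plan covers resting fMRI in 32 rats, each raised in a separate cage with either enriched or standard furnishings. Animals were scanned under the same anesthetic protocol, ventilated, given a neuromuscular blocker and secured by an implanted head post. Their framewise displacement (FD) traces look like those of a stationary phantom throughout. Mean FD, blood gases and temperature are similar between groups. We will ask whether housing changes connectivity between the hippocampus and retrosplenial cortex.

A hasty report might label any housing effect as possibly due to head movement, on the grounds that the groups were compared only on mean FD. That would cast doubt on the result for a reason that does not apply to these animals.

The objection holds when subjects can move. One group may jerk occasionally while another fidgets steadily, producing equal averages but different artifacts. In that case, several principal components describing the distribution, spectrum and persistence of FD belong in the model.

These rats were paralyzed and fixed by the skull, and their entire traces resemble those of a motionless object. There are no individual styles of movement for the mean to conceal. Components extracted from such traces would mostly describe measurement noise and would use up degrees of freedom in a small sample.

We will therefore run the standard analysis. We will correlate the two regional time series, apply Fisher's transformation, z = atanh(r), and average across runs to obtain one value per rat. We will compare housing groups with Welch's t test and report the difference with its 95% confidence interval, listing mean FD and physiology as quality measures.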